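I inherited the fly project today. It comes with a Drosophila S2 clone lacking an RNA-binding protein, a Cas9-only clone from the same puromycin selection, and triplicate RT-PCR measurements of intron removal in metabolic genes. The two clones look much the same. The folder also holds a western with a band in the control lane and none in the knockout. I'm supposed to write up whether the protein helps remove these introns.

What do I need before I can say no? Writing f for the spliced fraction, I have f(control) − f(0), but the question concerns f(parental) − f(0). That western has no parental lane, and a selected clone could have lost most of its expression while keeping a band. At a quarter of the normal level, I'd see a quarter of a linear effect and perhaps nothing of a threshold effect. My triplicates would all share the error.

I gather low controls have been documented in only one line, so mine may be fine. Still, the first job is to thaw the original S2 stock and run its lysate at 100%, 50%, 25% and 12.5% beside the clones, with a total protein stain.

Then I'll measure spliced/(spliced + unspliced) in the parent, the knockout and any controls near parental level, including several established targets. If the parent stands apart from both clones, graded add-back up to its level should separate dosage from other clonal quirks. A short RNAi treatment of the parent will address adaptation.

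For now, my draft can say only that these clones don't differ detectably, and that a role at normal abundance remains open.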